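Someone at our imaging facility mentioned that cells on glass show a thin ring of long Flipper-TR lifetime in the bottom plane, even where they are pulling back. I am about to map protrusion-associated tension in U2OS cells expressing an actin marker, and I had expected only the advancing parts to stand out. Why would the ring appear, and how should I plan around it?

Subtracting centre from edge is customary, but it credits protrusion with this 1–2 µm ring, which retracting edges share. Glass-facing membrane has a shorter lifetime than upper membrane, by about 0.25 ns in HeLa. The ring probably appears because your slice catches membrane curving upward, although a local packing or tension change is also possible. Either way, skip the outer 2 µm and look for a roughly linear decline reaching about 10 µm inward. Compare that slope with retracting edges and with cells still spread after 30 min in 1 µM latrunculin A.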